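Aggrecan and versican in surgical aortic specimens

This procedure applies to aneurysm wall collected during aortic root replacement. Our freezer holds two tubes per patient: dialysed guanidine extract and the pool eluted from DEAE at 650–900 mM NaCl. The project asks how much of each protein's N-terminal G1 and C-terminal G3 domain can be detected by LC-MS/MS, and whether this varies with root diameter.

1. Measure total extractable G1 in the dialysed extract. Expect less signal from the pool, because losing cleaved, glycosaminoglycan-free G1 outweighs the roughly threefold overall proteoglycan enrichment.
2. Test G3 alongside G1 in the pool to follow chain-bearing forms. G3 tends to rise there, though it can represent fragments as well as intact molecules.
3. Report domains separately, since a steady protein total can conceal opposing shifts.
4. Before running the cohort, inject equal peptide amounts from a few paired tubes and calculate pool/extract for each peptide, because individual fold changes are not established.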